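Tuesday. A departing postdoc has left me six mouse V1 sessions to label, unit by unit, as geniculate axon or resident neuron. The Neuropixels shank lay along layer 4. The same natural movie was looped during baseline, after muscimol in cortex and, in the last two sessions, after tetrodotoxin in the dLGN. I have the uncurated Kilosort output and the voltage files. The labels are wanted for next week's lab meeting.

What should an axon do under muscimol? Its soma is far away, yet its rate can still sink to about a fifth of baseline. A big drop therefore cannot mean "resident neuron." The useful contrast is between a little firing and almost none.

So I need each unit's muscimol rate over its baseline rate, plotted by shank position. I'll trust only stretches where the cortex really shut down, and only units that held their shape. Candidates should stand above their neighbors. I won't invent a threshold.

A cell the drug barely reached could stand out too, so I also need all-channel raw averages, made before anyone discards the small, messy clusters. The signature is a quick spike with a later peak that outlasts 1 ms and covers over 10 channels.

Shape plus residual firing earns "putative axon," disappearance after thalamic block earns "confirmed," and disagreement earns "unknown." Findings elsewhere are inconsistent, so I'll start with the two tetrodotoxin sessions and see whether the pattern holds for us.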